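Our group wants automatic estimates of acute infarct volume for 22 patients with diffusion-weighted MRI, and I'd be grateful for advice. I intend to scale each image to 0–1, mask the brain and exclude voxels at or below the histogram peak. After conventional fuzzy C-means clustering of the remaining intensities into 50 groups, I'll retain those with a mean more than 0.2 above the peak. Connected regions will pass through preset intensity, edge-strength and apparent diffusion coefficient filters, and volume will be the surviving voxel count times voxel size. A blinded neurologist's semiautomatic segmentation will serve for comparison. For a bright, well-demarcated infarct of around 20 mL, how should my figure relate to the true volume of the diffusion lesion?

Conventional fuzzy C-means usually starts from random values, so repeated runs can settle on slightly different clusters. What matters for your volume is whether that moves voxels across the retention cutoff.

You are dividing a single intensity axis into 50 groups, so neighbouring centres will be only roughly 0.01 to 0.02 apart. You then merge every group above a fixed level. Reshuffling among the retained groups changes nothing, and the procedure behaves much like a simple threshold at the peak plus 0.2, give or take about one cluster width. A bright infarct lies well above that level and normal brain below it. With a sharp border, only a few partial-volume voxels at the rim can switch sides, which I'd estimate at a few percent of the volume at most. That won't change whether the lesion is found or materially alter its size.

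The region should also pass your filters comfortably, because an acute infarct of this kind has high intensity, a strong edge and a low apparent diffusion coefficient. The remaining error comes mainly from where the boundary falls within edge voxels. For scale, a 20 mL sphere has a radius of about 17 mm, and shifting its whole surface by half a millimetre changes the volume by about 2 mL.

Your figure should be close to the true diffusion lesion volume, roughly 18 to 22 mL, and should agree similarly well with the neurologist's segmentation.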